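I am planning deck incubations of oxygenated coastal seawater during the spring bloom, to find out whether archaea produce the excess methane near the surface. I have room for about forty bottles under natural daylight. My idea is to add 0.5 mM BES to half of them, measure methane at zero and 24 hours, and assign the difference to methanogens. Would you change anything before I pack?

Yes, pack filters and RNA preservative, and allow more time. In oxygenated mountain lake water, that dose boosts net methane production in something like one incubation in three. Whether seawater does the same is an open question, so check before trusting the difference.

Run control and BES bottles in triplicate for 96 hours, reading methane every 6–24 hours. A single reading at one day could catch a decline that later reverses. Make the same comparison in dark bottles, to see whether light matters, and in 0.22 µm filtrate, where an increase would implicate abiotic reactions. Repeat with water from several dates.

At both ends of each run, filter samples for mcrA and methanogen 16S rRNA genes and transcripts. You need these even if BES seems to do nothing, since added production could mask inhibition.

If the BES bottles outproduce the controls, abandon the subtraction. Otherwise, credit archaea with a contribution when a decline comes with expressed markers, and look to other producers when methane builds up with markers absent throughout.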